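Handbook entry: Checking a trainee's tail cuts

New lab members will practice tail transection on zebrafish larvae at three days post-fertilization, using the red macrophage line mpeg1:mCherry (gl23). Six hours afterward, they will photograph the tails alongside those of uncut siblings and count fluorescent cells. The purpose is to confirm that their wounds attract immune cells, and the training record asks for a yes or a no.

This reporter marks some neutrophils as well as macrophages, which inflates any red count presented as a macrophage number. Such experiments normally need a green neutrophil reporter alongside it. Here the record asks only whether immune cells arrive. Both cell types qualify, so the red line is sufficient.

1. Anesthetize and mount cut and uncut larvae in the same way. The uncut fish show how many cells occupy the tail without an injury.
2. Image the red channel through the tail at fixed settings, so that cells are equally detectable in both groups.
3. Outline the area from the end of the caudal vascular loop to the cut, and a matching area in controls. Unequal areas would distort the comparison.
4. Count every red cell inside it, because each is evidence of the response being checked.
5. Label the result "mCherry-positive immune cells," so that nobody later reuses it as a macrophage count.

Enter a yes when red cells clearly accumulate at the cuts above the uncut level.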